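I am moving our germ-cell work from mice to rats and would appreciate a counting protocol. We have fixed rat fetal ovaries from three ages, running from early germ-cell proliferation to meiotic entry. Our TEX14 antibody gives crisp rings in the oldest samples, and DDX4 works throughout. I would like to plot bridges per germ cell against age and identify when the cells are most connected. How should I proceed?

Build the curve from RacGAP-positive bridges, and plot TEX14 acquisition separately. In mouse ovaries, TEX14 arrives gradually, reaching only around half of bridges at E12.5 but around 90% at E14.5. Maturation alone can thus nearly double a TEX14 count. Those proportions rest on limited mouse evidence and are not established in rats, so you need to measure your own. Crisp rings in old tissue cannot tell you what is missed in young tissue.

1. Co-stain RacGAP, TEX14 and DDX4 at every age, adding a membrane marker if possible. Confirm that nearly all TEX14 bridges also show RacGAP. If they do not, troubleshoot before counting.

2. Acquire stacks with steps of 0.5 µm or finer, since you are looking for objects about 1 µm across.

3. Hide TEX14, then record every RacGAP ring or edge-on bar connecting two germ cells. This total is B. Inspect neighboring planes to reject ordinary midbodies and remnants. Do not require TEX14 for confirmation, because that would discard any bridges still waiting to acquire it.

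4. Restore TEX14 and classify each recorded bridge as unlabeled, partly labeled or fully labeled. The last two classes together are T.

5. Count the germ cells, N, in the same volume. For each ovary, calculate B/N for abundance, 2B/N for connections per cell and T/B for maturity.

6. Compare the curves. If T/B climbs while B/N stays level, bridges are maturing without becoming more numerous per cell. If T/B is high throughout, TEX14 alone would have served reasonably well at these ages.

Take your peak from B/N, but describe it as peak bridge abundance. Fixed staining cannot show that each ring is open, and cells lacking bridges may remain joined by wider openings. Use membrane staining or electron microscopy if late counts fall.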